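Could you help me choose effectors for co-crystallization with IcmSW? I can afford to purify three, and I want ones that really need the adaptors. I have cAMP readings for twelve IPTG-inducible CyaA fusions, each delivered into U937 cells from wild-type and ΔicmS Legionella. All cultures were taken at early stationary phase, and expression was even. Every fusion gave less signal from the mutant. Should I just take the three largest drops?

Repeat the assay before purifying anything. By early stationary phase your mutant is degrading DotL, the secretion system's coupling protein, while your wild type is not. That lowers export generally, so your shortlist could include adaptor-independent proteins.

Start IPTG in early exponential growth and allow about 2.5 hours. Infect with late exponential bacteria, collected before DotL fades on a blot, since secretion is already functional then. Include RalF, which needs no adaptor. Once its background-subtracted mutant-to-wild-type ratio is near one, choose among the candidates whose ratios remain low.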